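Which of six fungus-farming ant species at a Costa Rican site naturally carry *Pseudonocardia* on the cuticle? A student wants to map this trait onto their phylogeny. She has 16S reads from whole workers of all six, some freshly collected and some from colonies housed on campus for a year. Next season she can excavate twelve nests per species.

Start from where a read can originate. The *Pseudonocardia* DNA in an extract is the sum C + G + L + B, where C comes from natural cuticular residents, G from the gut, L from colonists gained in captivity and B from background contamination. The trait concerns C alone, so counting every positive total inflates host range and can make the association look too old.

Blanks reveal B but cannot reveal L, which represents real bacteria on the ant. Nor can L be assumed zero because *Acromyrmex* retains native strains, since other genera can gain bacteria indoors. Only preservation at collection removes it. G survives that precaution, and gut and cuticular strains share a 97% 16S cluster, so separating them takes dissection. The procedure follows from this.

1. Audit existing records for captivity, tissue, detection method and replication. Her whole-worker records all leave the trait unknown.
2. Preserve newly emerged workers and foragers at each nest, because C varies with age.
3. Sequence propleural plates and guts separately, without culturing, which can magnify rare strains. Score cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria as distinct characters.
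4. Compare weak signals with blanks and known field carriers, without requiring dominance.
5. Code consistently positive field cuticles as present and adequately sampled negative ones as absent. Positive captive cuticles then indicate probable acquisition. Acquisition rates are unknown, so check by resampling the same colonies after captivity.
6. Quantify each absence. At prevalence p, with reliable detection, n independent colonies all test negative with probability (1 − p)^n. Setting this to 0.05 gives the 95% upper bound p = 1 − 0.05^(1/n), about 22% for twelve nests. This covers only the population and body site sampled.
7. Map the trait under progressively stricter evidence criteria, with rarefied and unrarefied counts, and with sporadic carriers coded both ways. Report whether conflicts disappear and whether the origin moves.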